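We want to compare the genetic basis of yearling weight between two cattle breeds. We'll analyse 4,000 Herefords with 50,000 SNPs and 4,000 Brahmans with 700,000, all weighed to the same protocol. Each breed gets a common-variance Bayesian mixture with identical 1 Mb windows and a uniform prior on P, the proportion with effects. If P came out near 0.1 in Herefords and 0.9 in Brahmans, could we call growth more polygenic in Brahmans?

Unequal sample size is the standard objection to such comparisons, and your matched numbers dispose of it. But one fit has fourteen times as many variables with which to explain the same amount of data. The more candidates a model can try within each group, the more readily it may pass off an accidental pattern as a contribution. A tally of contributing groups can then reflect how finely they were measured.

A Hereford window offers about twenty SNPs, and a Brahman window well over 250. Any inflation should therefore fall mainly on the Brahmans, and you could see your supposed contrast even with identical causal loci in both breeds. You might be publishing a difference between chips.

When SNPs outnumber records this heavily, a common-variance mixture can assign effects to almost all windows, probably by fitting those accidental patterns. Agreement among chains doesn't exclude it. Nor would window-specific variances rescue the comparison, since each estimate would then mostly echo its starting value.

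Thin the Brahman panel to about 50,000 evenly spaced SNPs, and estimate P in both breeds with a common variance, ten expected SNPs per included window, and starts of 0.04 and 0.4. This approach rests on limited simulation, so test recovery of a known P on each breed's genotypes. Compare those estimates, and only then go back to all 700,000 SNPs, with P fixed at the Brahman pilot's posterior mean.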